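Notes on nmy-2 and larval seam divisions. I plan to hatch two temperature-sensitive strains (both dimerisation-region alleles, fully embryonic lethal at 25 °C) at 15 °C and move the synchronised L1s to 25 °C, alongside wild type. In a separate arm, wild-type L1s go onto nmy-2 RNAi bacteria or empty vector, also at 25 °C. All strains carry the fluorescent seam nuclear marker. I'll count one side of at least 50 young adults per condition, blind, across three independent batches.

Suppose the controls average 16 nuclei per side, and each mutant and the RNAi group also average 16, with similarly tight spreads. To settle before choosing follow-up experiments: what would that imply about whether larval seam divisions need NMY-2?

The key comparison is how much working myosin remains against how little a seam division needs. Fast-acting temperature-sensitive alleles can respond within minutes, well before the first division roughly five hours into feeding, but they needn't lose all activity. Embryonic lethality shows only that activity falls below what an embryo needs. A roughly 50 µm zygote must polarise and cleave within minutes, whereas a much thinner seam cell may tolerate a slow furrow and get help from NMY-1.

Feeding RNAi leaves a different remainder. It takes roughly a day to act well and doesn't remove existing protein, while both L2 divisions, including the one that expands the seam, occur within about the first 20 hours. Either treatment could plausibly leave a tenth or more of normal activity, so their agreement is weak reassurance.

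Nuclear counts can also miss failed cytokinesis, since binucleate cells still contribute nuclei. Tight spreads do argue against frequent, randomly offsetting gains and losses.

You could conclude that final nuclear number tolerates each partial depletion, but not that NMY-2 is dispensable. Next, put the temperature-sensitive L1s on nmy-2 RNAi at 25 °C, alongside the single treatments, with a membrane marker. That reduces both the amount and the activity of the protein. If counts remain normal, use seam-specific degradation with verified depletion.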